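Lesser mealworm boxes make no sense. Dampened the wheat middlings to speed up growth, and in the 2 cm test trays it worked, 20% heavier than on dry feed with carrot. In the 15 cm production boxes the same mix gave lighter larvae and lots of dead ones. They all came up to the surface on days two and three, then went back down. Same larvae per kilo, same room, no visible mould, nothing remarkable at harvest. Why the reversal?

The deep boxes most likely heated up. Wetting middlings starts rapid microbial growth, with no visible mould needed. A 2 cm layer sheds the heat, but 15 cm holds it, so the larvae fled upwards at the peak and returned as it passed. By harvest the evidence was gone.

There are three causes worth considering, likeliest first, and they can occur together.

1. The core got too hot. Lesser mealworms do well at 30 to 33 °C, but sustained temperatures around 40 °C and above are harmful. A shallower bed and less wet feed at a time will fix this.
2. Oxygen ran low and carbon dioxide built up. The same microbial burst uses up air, particularly where damp middlings pack down. Use less water, loosen the mix with coarse bran and remove any lids.
3. The bottom fermented or released ammonia. This is less likely given the normal harvest, but a sour or sharp smell on day two would reveal it. Smaller, freshly mixed portions prevent it.

To tell them apart, set up the damp mix at 2, 5 and 15 cm, plus a dry 15 cm box with carrot. Log the core temperatures for four days, or probe morning and evening, and dig to the bottom when the larvae surface. A peak near or above 40 °C in the deep damp box points to heat. If they surface while it is below about 35 °C, suspect aeration or fermentation.

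For production, I would keep the deep bed dry and add damp middlings on top in a 1 to 2 cm layer, only as much as they clear in a day. That should retain much of the growth benefit while leaving them a dry refuge. If you want all the feed damp, use stacked trays 3 to 5 cm deep with air gaps. Dry feed with carrot remains the safe fallback.

Whenever you see larvae surfacing together, spread that box into trays at once, since this relieves all three problems.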